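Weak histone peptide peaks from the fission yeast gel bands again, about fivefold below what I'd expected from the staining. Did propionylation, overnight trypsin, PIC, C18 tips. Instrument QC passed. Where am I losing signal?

My first bet is incomplete PIC labeling, which splits the signal and leaves short peptides too hydrophilic to stick to C18. The in-solution recipe (1% PIC, 60 minutes) can fall short on gel extracts, and carried-over ammonium bicarbonate, Tris or glycine may also consume reagent.

Before repeating anything, re-search with N-terminal PIC and lysine propionylation variable, using trypsin specificity and up to five missed cleavages. Then check these in order:

1. Free N-termini, with short peptides hit hardest, point to PIC labeling. Wash the pieces thoroughly and digest in 50 mM TEAB. Label 10 µL in 100 mM TEAB, pH 8.5, with 3 µL of fresh 5% (v/v) PIC in dry acetonitrile for 90 minutes at 37 °C, handling PIC in a fume hood. This is a starting point, so recheck the unlabeled fraction.

2. Cleavage at lysines means propionylation was incomplete, scattering signal into small fragments. Dehydrate the pieces first so reagent soaks in, and do two rounds, keeping the pH near 8.

3. Good labeling with uniformly weak peaks suggests poor digestion or extraction. Swell dried 1 mm cubes in about 12 ng/µL trypsin on ice before incubating. Extract with 50% and then neat acetonitrile, pool both with the digest liquid, and use low-bind tubes. Leave out formic acid, which impairs labeling.

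4. Good labeling with weak early peaks suggests loss at the tip. Acidify with TFA and dilute to about 2% acetonitrile or less before loading, remembering that the PIC brings its own. Keep the flow-through so you can dilute and reload it.

5. Strong nonhistone identifications mean the stain overstated your histone, since small ribosomal proteins run alongside them in yeast extracts. Search against the whole pombe proteome, and if they dominate, isolate nuclei and acid-extract first.

If the files don't settle it, process 2 µg of purified histones in solution and another 2 µg through a gel. Weakness in both implicates shared reagents or cleanup, weakness only after the gel implicates the gel steps, and two good results point to your extract. If gel losses persist, digest acid-extracted histones in solution.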